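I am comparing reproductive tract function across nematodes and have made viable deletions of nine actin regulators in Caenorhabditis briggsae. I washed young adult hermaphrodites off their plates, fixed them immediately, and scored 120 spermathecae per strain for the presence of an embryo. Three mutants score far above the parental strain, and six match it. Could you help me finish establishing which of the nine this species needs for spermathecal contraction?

Advance the three, but watch the other six ovulate before calling them dispensable. Your worms were moving until fixation, and body wall contractions may push embryos out of a weak spermatheca. Animals with ordinary occupancy can fail most transits when held still, so further counting may never reveal their defect.

Mount live young adults on 5% agarose with 0.05 µm polystyrene beads. Begin with the parental strain and adjust the mounting until transit almost always succeeds. Then record each mutant's first ovulation by DIC at one frame per second, until exit or for 30 minutes.

Score an embryo as a failure if it stays inside or returns to the gonad arm, and time entry, dwell and exit. Film five animals per strain, extending to ten or more after anything unusual. Compare failures with the parent by Fisher's exact test. Set a gene aside only if its counts and movies both look normal.

Evidence for such misses is thin and comes from C. elegans, so your movies will be the check in C. briggsae. Because sensitivity to mounting could also explain them, call new hits defective under immobilization.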